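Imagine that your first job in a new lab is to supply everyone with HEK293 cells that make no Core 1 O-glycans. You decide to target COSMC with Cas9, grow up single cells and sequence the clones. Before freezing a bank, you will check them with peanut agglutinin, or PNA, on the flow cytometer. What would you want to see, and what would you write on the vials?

HEK293 cells go on binding a little PNA after COSMC is completely knocked out. You may have learned that COSMC is the obligate chaperone of the Core 1 synthase, C1GALT1, and so you will want to call that little bit background. But these cells have a second gene, COSMC2, which people used to think was a pseudogene. Take it away as well, and the staining goes. Our best guess at the mechanism is that COSMC2 does the same folding job badly, so that some real Core 1 gets made.

Notice why sequencing won't warn you. It answers a question about COSMC, and the signal is being kept up by another gene.

So here is how you build your bank. Knock out both COSMC and COSMC2. They look very much alike, so align them first and put your guides where they differ. Do the same for your genotyping primers, or you may read one gene while believing you have checked the other. Isolate clones and confirm each locus separately. If you would prefer a single target, go for C1GALT1, because without the enzyme it makes no difference which chaperone is around.

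Now stain. Give the cells an hour at 37 °C in 100 mU/ml neuraminidase to uncover the glycan. Wash, add 0.2 μg/ml biotinylated PNA, and follow with fluorescent streptavidin. Run wild type and a tube without lectin alongside. You want bright wild type and your new clone down at background. If a handful of its cells shine like wild type, suspect unedited cells and clone again.

And the vials? Write the genotype and "Core 1 undetectable by PNA," since that is what a lectin can tell you. Mark any COSMC-only stock "strongly reduced" and save it for colleagues collecting proteins with the Tn precursor. For everyone who needs Core 1 gone, freeze the double knockout or the C1GALT1 knockout.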